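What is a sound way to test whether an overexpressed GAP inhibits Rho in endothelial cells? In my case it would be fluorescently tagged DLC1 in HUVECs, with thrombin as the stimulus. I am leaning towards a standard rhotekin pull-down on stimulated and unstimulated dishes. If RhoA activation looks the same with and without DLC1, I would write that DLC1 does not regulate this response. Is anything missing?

You need to image the expressing cells during stimulation. In this very system, DLC1 blocks Rho activation at the basal membrane while a whole-culture pull-down continues to show efficient activation. Your proposed conclusion would be wrong.

Set up three groups: control, wild-type DLC1 and R677E, which lacks GAP activity and so cannot produce the block. Give each a low dose of the relocation sensor dT-2xrGBD and plate on glass for TIRF. Collect one image every 10 seconds, allowing 3 minutes before adding thrombin and continuing for 12 minutes.

Outline the footprint throughout the movie, since cells change shape. Express each cell's intensity relative to its own pretreatment average, then compare groups at the 2-minute mark. Controls should brighten by around 50%, whereas wild-type DLC1 cells should not brighten. Vehicle tests for effects of the addition itself, and an inert membrane marker tests for membrane movement. This readout covers neither resting activity nor individual Rho isoforms.

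The favoured explanation for the mismatch is that DLC1 acts locally and Rho elsewhere swamps the lysate. However, poorly expressing neighbours could also provide the signal. To find out whether your beads can still be useful, count the tag-positive cells and sort or select if many are faint or negative. Then run both assays on matched cultures with identical thrombin timing.

If inhibition now appears in the pull-down, you can use that assay on enriched cells. If it appears only by TIRF, stay with imaging, and reserve the term "basal-specific" until confocal movies show that other membranes still recruit the sensor.

Downstream responses are no shortcut, because thrombin still enlarges adhesions and sends YAP into the nucleus in these cells. Make the TIRF comparison your primary experiment and write your conclusion from it.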